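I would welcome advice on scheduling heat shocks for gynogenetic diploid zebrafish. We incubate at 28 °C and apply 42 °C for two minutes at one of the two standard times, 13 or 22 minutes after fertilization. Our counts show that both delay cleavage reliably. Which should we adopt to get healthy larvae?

Start at 18 minutes instead. Delayed cleavage indicates genome doubling, whereas health depends on the stage you heat. Embryos cope best during roughly two minutes between pronuclear fusion and first prophase, and your standard times fall on the sensitive stages to either side. Since that interval can shift locally, find the end of fusion in stained, unheated embryos and test starts two minutes apart around it, alongside your current times. Compare day-one morphology and swim bladder inflation at five to seven days. Higher yield per egg is unproven, so also count healthy larvae per embryo treated.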